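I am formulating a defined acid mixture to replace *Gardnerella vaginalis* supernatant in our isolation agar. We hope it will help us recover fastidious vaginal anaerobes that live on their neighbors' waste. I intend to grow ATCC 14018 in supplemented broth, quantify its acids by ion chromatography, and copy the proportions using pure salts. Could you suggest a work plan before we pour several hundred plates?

Change the source strain first, or your recipe will omit formate. Although ATCC 14018 is the type strain, its pyruvate formate-lyase gene is interrupted by a stop codon, and it secretes no measurable formate. UPII 315-A shares the usual *Gardnerella* ability to make it. An *Eggerthella*-like vaginal anaerobe consumes formate and grows better with it, so the omission could disadvantage organisms you want.

Obtain UPII 315-A and confirm its identity. For every acid you plan to copy, compare the responsible genes with those of other isolates and check that they are full length and in frame. Include the lyase's activating enzyme.

Then measure triplicate anaerobic cultures at about 48 hours, deducting the uninoculated broth values. Set up extra tubes with 1 mM sodium hypophosphite, which should largely suppress formate made by this enzyme. Base the recipe on the untreated cultures.

Before pouring, compare viable counts of a recipient encoding formate dehydrogenase with and without 20 mM formate. Yields are known for few isolates, so check a second producer before fixing your proportions.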